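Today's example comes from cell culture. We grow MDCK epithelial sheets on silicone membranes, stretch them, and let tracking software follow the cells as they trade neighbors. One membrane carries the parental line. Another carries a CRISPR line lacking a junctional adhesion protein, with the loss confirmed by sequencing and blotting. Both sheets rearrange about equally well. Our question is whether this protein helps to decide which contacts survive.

The customary move is to compare the two sheets and declare the protein dispensable, but neither sheet ever puts a cell that has it beside a cell that lacks it. Think of a tug-of-war. Weaken both teams equally and the same side may win. Weaken just one and the result can change. Junctions can behave that way, and neither extra replicates nor a better blot will reveal it.

So first, label your existing knockout line and seed it as a minority among parental cells, making small patches. Mix labeled and unlabeled parental cells as a control.

Second, before stretching, map the genotype of all four cells in each group and of every cell touching them. Include that outer ring even if you see no protein at the shrinking junction, because it may work at the group's boundary.

Third, sort the groups. Are the knockout cells parting, coming together, or standing around the outside? Is one member of the pair affected, or both? Take the most care here, because an overall average can bury one vulnerable arrangement under many harmless ones.

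Fourth, wait until control exchanges are finished and assign outcomes. The old junction persisted, the cells stuck at a four-way vertex, the exchange completed, or the cells sorted abnormally. Within each class, divide defective groups by groups scored.

Fifth, compare those fractions with wholly parental regions on that membrane and with the pure knockout sheet. Excess failures in mixed groups point to differences between neighbors.

Finally, ask whether the sensitive positions fit the protein's location, and whether mosaics of its binding partner agree.

Bear in mind that this balance explanation is inferred from two proteins in the fly eye, so your mixtures are the test of whether it holds here. Even a clear defect shows only that an imposed imbalance disrupts exchange. Whether cells normally use such an imbalance is a further question.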